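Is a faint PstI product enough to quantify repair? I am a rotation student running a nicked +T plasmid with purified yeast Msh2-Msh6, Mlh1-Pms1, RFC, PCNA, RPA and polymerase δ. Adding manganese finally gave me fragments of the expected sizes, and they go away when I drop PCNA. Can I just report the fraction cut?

Not yet. PstI nicks unrepaired +T sites on the strand lacking the insertion, and a neighboring Mlh1-Pms1 nick on the other strand gives those same fragments. Dropping PCNA shuts down that endonuclease, hiding the problem.

Leave out just the polymerase, keeping Msh2-Msh6 and everything else. Subtract that tube's percent cleaved from the complete reaction's, and report both.

Avoid subtracting a no-Msh2-Msh6 lane, because extra strand displacement by polymerase δ can inflate it. To show mispair dependence, check that repair disappears with Msh2-Msh6(F337A), which is defective in mispair binding but still limits displacement.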